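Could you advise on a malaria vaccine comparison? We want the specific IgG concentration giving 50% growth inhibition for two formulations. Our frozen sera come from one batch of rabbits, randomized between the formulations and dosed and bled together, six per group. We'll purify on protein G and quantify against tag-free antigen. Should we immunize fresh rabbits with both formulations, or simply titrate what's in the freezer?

Stored material makes me ask whether some shared condition could shift a whole group without widening its error bars. Chemists face something similar when a ring's calculated magnetic character looks sound by one method's diagnostics but changes under another method.

For antibodies, that condition is the cohort: potency per microgram of specific IgG can differ two- to threefold between identically vaccinated batches of rabbits. To masquerade as a formulation effect, though, it needs the formulations to have gone into different batches. Yours were randomized within one, so the comparison is already concurrent, however late you assay it.

Use the freezer. Quantify all twelve samples together, balance the groups across plates, and fit one half-inhibitory concentration per rabbit. Then report the ratio of geometric means with its confidence interval.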